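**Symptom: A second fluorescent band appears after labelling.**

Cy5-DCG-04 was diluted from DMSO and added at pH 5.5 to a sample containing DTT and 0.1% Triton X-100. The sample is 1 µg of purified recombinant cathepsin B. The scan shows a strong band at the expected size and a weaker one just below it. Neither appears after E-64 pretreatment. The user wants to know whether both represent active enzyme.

Extra bands are suspect when scarce proteases are labelled in crude detergent extracts. There, the probe's standard ethyl ester can tag abundant unrelated proteins, and converting it to the free acid with NaOH can help. This sample, however, contains plentiful purified enzyme, with no crowd of other proteins to obscure it. E-64 also blocks both signals, which indicates active-site labelling. Read both bands as active protease, the smaller probably being a processed form. Continue using the probe directly from DMSO, and keep the competitor lane in each run.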